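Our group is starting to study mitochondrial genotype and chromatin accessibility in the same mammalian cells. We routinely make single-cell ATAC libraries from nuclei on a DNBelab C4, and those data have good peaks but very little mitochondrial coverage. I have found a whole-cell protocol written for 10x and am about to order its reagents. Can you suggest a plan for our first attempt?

Keep the whole-cell approach, but replace that protocol's formaldehyde with methanol. On C4, formaldehyde tends to leave only a tenth to a fifth of fragments mitochondrial, whereas methanol can bring that to half or better and sharpen enrichment at transcription start sites. The suspected reason is that crosslinks get in the polymerase's way once cells are encapsulated.

Give washed cells 10 minutes on ice in 1 mL of precooled absolute methanol. Collect them at 300 × g, rinse with 1 mL of cold PBS and collect again. Follow with 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂ and 1% BSA, with 0.1% NP-40 as the sole detergent. Wash three times at 400 × g in 1 mL of detergent-free buffer at pH 7.4. All spins take 5 minutes at 4°C. Finish in PBS with 1% BSA for DAPI counting and tagmentation.

Few cell types have been tested, so first verify mitochondrial yield in a small run and check its peaks against your nuclei data.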